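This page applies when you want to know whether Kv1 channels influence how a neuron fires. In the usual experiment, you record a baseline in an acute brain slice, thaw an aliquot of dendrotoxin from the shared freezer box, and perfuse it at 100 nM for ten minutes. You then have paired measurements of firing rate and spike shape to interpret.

1. Look up when the stock was dissolved, and plan to finish within about four weeks of that date. Even correctly prepared, frozen, single-use aliquots may weaken. The limit rests on thin evidence, so a direct activity test overrides it.
2. Before accepting a null result, perfuse the same batch through the same tubing onto Purkinje cells, with inhibition intact. Spontaneous inhibitory currents should increase. Weak toxin mimics unimportant channels, however many cells you record.
3. Repeat with fresh toxin if old stock remains unverified, because those recordings cannot settle the question.
4. Block fast synaptic transmission in your experimental slices, since dendrotoxin also alters release.
5. Measure spontaneous rate without injected current, then inject steady current to restore the baseline interspike voltage. Depolarization inactivates sodium channels and can conceal a threshold fall of only 1.5 to 4 mV.
6. Average at least 50 peak-aligned spikes per condition to reduce noise, and read threshold at 10 V/s.
7. Claim little contribution only with demonstrably active toxin and confidence intervals that exclude meaningful effects. Otherwise, report the data and aliquot ages as inconclusive.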